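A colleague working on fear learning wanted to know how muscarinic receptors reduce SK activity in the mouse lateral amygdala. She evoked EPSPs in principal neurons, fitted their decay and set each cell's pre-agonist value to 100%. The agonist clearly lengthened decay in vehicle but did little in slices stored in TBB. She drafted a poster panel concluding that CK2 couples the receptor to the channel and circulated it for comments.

Record the apamin-sensitive current before printing that conclusion. In hippocampal cells, CK2 inhibitors can draw out EPSP decay even when SK channels are already blocked. If that happens in the amygdala, the agonist could be suppressing SK normally with little visible effect on an already long EPSP. Setting every baseline to 100% removes the warning sign, and steady input resistance offers no reassurance.

Give separate slices at least an hour in vehicle, 10 μM TBB or 10 μM TMCB. Use gramicidin perforated patch, with 1 μM TTX and 10 μM XE-991 to remove sodium and KCNQ currents. Hold at −50 mV, pulse to +10 mV for 100 ms, and measure the following tail before agonist, during it and in 100 nM apamin. For each neuron, compute (I_agonist − I_apamin)/(I_baseline − I_apamin). The claim gains support if both inhibitors move this fraction from its vehicle value toward 1.

The literature is mixed, and amygdala neurons may differ. Check by replotting baselines in milliseconds and washing TBB onto apamin-treated cells.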